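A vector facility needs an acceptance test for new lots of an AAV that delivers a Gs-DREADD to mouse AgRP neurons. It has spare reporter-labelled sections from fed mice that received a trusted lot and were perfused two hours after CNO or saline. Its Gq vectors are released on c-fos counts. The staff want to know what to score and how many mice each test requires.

Gs activation in AgRP neurons can raise phosphorylated CREB (pCREB) without detectably inducing c-fos, reversing the Gq pattern. Score each mouse's percentage of marker-positive reporter cells. With between-mouse standard deviation σ and n mice per group, the CNO-minus-saline difference, Δ, has standard error σ√(2/n). Achieving 80% power at two-sided α = 0.05 requires Δ to span 2.8 standard errors, giving n ≈ 16(σ/Δ)² + 1 after a small-sample correction. As the c-fos difference approaches zero, n grows without bound. Therefore, test lots and calculate n on pCREB. Evidence is limited, so first check both markers in the spare sections.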